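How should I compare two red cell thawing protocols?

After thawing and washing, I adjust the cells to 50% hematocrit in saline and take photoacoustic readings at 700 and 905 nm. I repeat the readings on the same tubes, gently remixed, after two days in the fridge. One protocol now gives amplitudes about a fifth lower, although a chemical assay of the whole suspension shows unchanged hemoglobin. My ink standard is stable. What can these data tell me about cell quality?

Use each tube's first reading as its baseline, and convert the decline in apparent hemoglobin into an estimate of lysis. Your chemical assay counts hemoglobin both inside and outside cells. At this concentration, the near-infrared photoacoustic estimate behaves more like intact-cell hematocrit, so the two can disagree without any instrument fault.

Take peak-to-peak amplitudes from identical geometry and divide out fluence and gain. Insert each wavelength's extinction coefficients into P = εHb·a + εHbO2·b, solve the pair, and add a and b to obtain T. This also accounts for oxygenation changes during storage. If the first reading gives T0, the fraction lysed since then is about 1 − T/T0. Should T also be down a fifth, you have roughly 20% lysis and 40% intact hematocrit.

That may be an overestimate, so build a correction curve for each donor by blending intact suspension with its clarified lysate over 0–30%. The approach isn't widely validated, so spin a capillary to confirm, and run replicates before trusting differences of a few points.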